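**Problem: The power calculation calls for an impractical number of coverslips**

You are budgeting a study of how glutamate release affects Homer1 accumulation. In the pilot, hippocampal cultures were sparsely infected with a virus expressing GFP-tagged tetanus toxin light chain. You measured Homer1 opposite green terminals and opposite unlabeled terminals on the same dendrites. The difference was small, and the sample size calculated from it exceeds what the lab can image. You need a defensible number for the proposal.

**Likely cause:** The pilot may underestimate the effect. The toxin acts catalytically, so terminals can lose VAMP2 without showing any GFP. A stricter cutoff cannot exclude them. If a fraction f of controls is fully silenced, you observe roughly (1 − f) times the true difference. At equal variance, halving a difference roughly quadruples the required sample.

**Remedy:** Base the calculation on a pilot with toxin-free controls. The first two steps matter most.

1. Infect sister cultures on the same day with either the toxin virus or a matched reporter-only virus, at similarly sparse levels.
2. In both groups, measure only synapses with an unambiguous GFP-positive terminal. This also matches any viral preference for neuron types.
3. Use recipient cells without somatic or dendritic GFP to reduce the risk of postsynaptic toxin.
4. Stain parallel coverslips for bassoon and uncleaved VAMP2. Select terminals with the VAMP2 channel hidden.
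5. Score the VAMP2-negative fraction among GFP-negative terminals in toxin cultures (q), GFP-positive terminals in those cultures (s), and terminals in toxin-free cultures (b). Calculate f ≈ (q − b)/(s − b). You need your own value because the evidence for hidden silencing is qualitative and from one culture system.
6. Confirm the block by depolarization-evoked FM dye loading, including before synaptogenesis if the proposal concerns development.
7. Estimate the difference and variance with coverslip as the treated unit and preparation as a block. Recalculate the sample size, allowing for uncertainty in both estimates.

**Cautions:** Compare overall activity between groups, since separate cultures can differ and this design alone cannot prove a synapse-specific effect. If f is demonstrably small, the original pilot remains useful and the effect may really be slight.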